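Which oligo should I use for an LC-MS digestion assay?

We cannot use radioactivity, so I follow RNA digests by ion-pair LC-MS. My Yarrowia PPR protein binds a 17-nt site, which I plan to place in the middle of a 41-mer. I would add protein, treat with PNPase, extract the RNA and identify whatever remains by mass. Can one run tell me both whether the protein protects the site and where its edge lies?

Split those questions between two oligos. Your 41-mer offers PNPase a 12-nt tail, and once the enzyme is moving it may dislodge the protein and consume the site. You could find no protected mass even though binding was real.

For protection, use the whole site with 0–2 nt before it and, crucially, only 0–1 nt after it, ending in a hydroxyl. Prebind with excess protein, digest, quench and add an internal standard before extraction. Integrate the intact oligo, normalize to the standard, and divide by the value from a protein-only sample. Even partial survival is informative, provided that it increases with protein and that both a BSA reaction and a comparable nonbinding oligo show degradation. Check binding to the short oligo before believing a negative.

For the edge, try yeast Dis3 on the 41-mer. Look for the upstream flank plus the site plus 3–5 nt, or 32–34 nt here.

This advice has a narrow basis, and reports conflict. Some tight binders do stop PNPase on tailed RNA, so test yours on both oligos.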